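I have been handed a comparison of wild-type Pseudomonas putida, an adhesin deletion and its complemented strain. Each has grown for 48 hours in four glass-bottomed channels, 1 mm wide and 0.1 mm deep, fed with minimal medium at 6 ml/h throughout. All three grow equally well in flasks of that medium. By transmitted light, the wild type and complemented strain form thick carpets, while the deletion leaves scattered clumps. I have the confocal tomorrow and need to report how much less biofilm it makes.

The usual approach is to stain and image at the growth flow rate, and its flaw is that gentle flow can leave settled cells and loose aggregates on the glass. They get counted as biofilm, so a severely defective mutant looks only partly defective. Sparse clumps are just where I would worry about that, and where I would flush all channels identically at a higher rate before imaging.

But is this flow gentle? Wall shear stress is approximately 6μQ/(wh²). I take viscosity μ as 0.001 Pa·s, flow Q as 1.7 × 10⁻⁹ m³/s, width w as 0.001 m and depth h as 0.0001 m. That gives about 1 Pa, roughly a thousand times the stress in a millimetre-deep growth channel where loose cells linger. The pump rate sounds modest, but depth enters as a square, and these channels are very shallow.

So these clumps have held on under strong flow for the whole experiment, while unattached cells were carried out. An extra flush has nothing to correct, and I will go ahead as usual.

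1. I will keep every channel at 6 ml/h and at growth temperature.
2. I will add SYTO 9 and propidium iodide to the feed, since SYTO 9 alone stains both living and dead cells.
3. I will collect stacks at preselected positions, away from the inlet and side walls, with the same settings for all strains.
4. I will apply one thresholding rule, calculate biovolume per area and the membrane-damaged fraction, and note any filaments.
5. I will average the fields within each channel and express the deletion and complemented strain relative to wild type, with channels as replicates.

If the clumps are viable, I can report reduced biofilm formation at this shear stress. The flask cultures argue against a general growth defect, and complementation ties the phenotype to the deleted gene.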